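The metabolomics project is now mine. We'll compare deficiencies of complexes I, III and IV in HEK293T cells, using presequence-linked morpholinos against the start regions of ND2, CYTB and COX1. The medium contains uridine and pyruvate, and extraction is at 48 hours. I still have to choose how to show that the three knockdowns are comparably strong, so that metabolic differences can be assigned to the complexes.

Anyone would ask whether respiration-deficient cells will keep growing, but the supplements provide for that. My difficulty is comparing blocks of a process across different targets, when the easy things to measure are stocks. The stock of a message may or may not respond when its translation stops, and existing protein lingers after production ends. Neither has to track the strength of the block.

If I ranked these by qPCR, COX1 might look excellent and the other two like failures, despite equal silencing. I'd then raise two doses needlessly and spoil the comparison. If I expected all three RNAs to stay level, I might discard the COX1 reagent as toxic.

The particular fact to remember is that blocking COX1 can lower its mRNA rapidly and strongly in human cells, and other targets needn't follow. Even for COX1, labs differ on whether inhibiting ribosomes lowers the message, so I'll check each target here. Isolated mitochondria won't serve as a shortcut, because silencing there leaves mRNA unchanged.

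I'll start each conjugate at about 2 µM with endosomal delivery reagent, label new mitochondrial proteins under emetine at three and 48 hours, and titrate to similar reductions in synthesis. Separately, I'll measure each RNA against a nuclear reference and several untargeted mitochondrial transcripts. A knockdown passes when synthesis of its target falls selectively, whether or not its RNA falls too.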